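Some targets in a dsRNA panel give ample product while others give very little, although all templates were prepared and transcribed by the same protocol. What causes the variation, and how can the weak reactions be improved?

The likeliest cause is that the templates differ in usable amount or quality, since the same PCR protocol rarely works equally well for every target. After that, suspect the sequence just after the promoter. Run equal volumes of the templates on one gel, and the crude transcription products on another, then work through these in order.

1. A faint template band or obvious primer dimer points to the PCR. Dimers carrying promoters compete for polymerase and inflate concentration readings. Optimise the annealing temperature, or gel purify and reamplify, then use 0.5 to 1 µg of clean template per 20 µL.

2. A good template giving little RNA of the correct size suggests poor initiation. T7 polymerase strongly prefers to start with two or three Gs, and the next few bases also affect yield. Check both primers for a complete promoter, those Gs and about five extra upstream bases. Giving every target the same short leader as a strong performer helps even things out.

3. If the weak targets are the shortest, they are simply making less mass per initiation. Double the template and extend incubation to between six hours and overnight.

4. Shorter products or smears suggest premature termination or slippage, often at long A or T runs or strong hairpins. Transcribing at 30°C sometimes helps, but moving the amplicon is more dependable.

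5. Plenty of RNA before cleanup but little afterwards means poor recovery. Lithium chloride is less efficient with short or dilute RNA, so use sodium acetate and ethanol with glycogen.

If the gels don't settle it, transcribe a strong template alone and mixed with a weak one. A sharp fall in the strong product suggests carried-over salt or ethanol, which repurifying will fix.

For stubborn targets, make each strand separately and anneal equal amounts, as one weak promoter limits the duplex yield. Inward-facing promoters also lower yield generally, probably because opposing polymerases collide, so for a target you need in bulk, pilot a template with two outward-facing promoters between two copies of it in the same orientation. When you need only two or three times more, scaling up is quicker than troubleshooting. Otherwise, choose another 300 to 500 bp region.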